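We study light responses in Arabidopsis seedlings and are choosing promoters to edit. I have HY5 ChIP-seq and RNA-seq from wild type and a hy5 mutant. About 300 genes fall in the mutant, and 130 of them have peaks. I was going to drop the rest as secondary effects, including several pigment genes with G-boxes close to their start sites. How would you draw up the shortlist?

Keep those pigment genes. ChIP can leave occupied sites undetected, so your filter could discard real targets.

Scan all 300 promoters for HY5 motifs, continuing just past each start site. A peak over a motif makes a gene likely direct, a motif alone makes it a candidate, and having neither makes it likely indirect. G-boxes are common and other proteins bind them, so favor candidates with proximal motifs and roles in known HY5 pathways.

Then consult another strong seedling HY5 ChIP dataset. Promote the candidates it detects, but retain those absent from both, since the experiments can share blind spots.

Losses can reach about a third for one yeast factor, often near start sites, but that figure may not carry over to plants. Check how many HY5 targets established without ChIP your peaks recover, and whether the misses differ in start-site distance or accessibility.

Finally, include the best candidates in your editing. If disrupting the motif lowers expression in wild type but has no further effect in hy5, that supports direct control.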